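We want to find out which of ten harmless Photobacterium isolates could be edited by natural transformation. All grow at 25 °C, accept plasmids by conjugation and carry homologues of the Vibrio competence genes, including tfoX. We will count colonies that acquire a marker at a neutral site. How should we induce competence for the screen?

You will be replacing a natural set of cues with an artificial one. When a response needs two inputs, supplying just one makes capable cells look incapable. In gut organoids, a compound that boosts regenerative cells can seem inactive in settled cultures, probably because a signal left by passaging has faded.

Here tfoX is the obvious input, but Vibrio also needs the regulator QstR. If your genus does too, you could discard good hosts. That is only a suspicion, so compare empty vector, inducible tfoX and an inducible tfoX-qstR operon in each isolate. Use 300 ng of donor with strain-matched 3 kb arms, and divide resistant colonies by viable cells. Look for gains chiefly where tfoX gives rare transformants, and do this before deleting any nuclease genes.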